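Seeing cultured heartworm larvae wriggle normally, a hurried observer would expect normal drug sensitivity. In fact, they can be immobilized by a small fraction of the dose needed for larvae grown in an animal, probably because life in a dish leaves them underdeveloped.

Hantavirus disinfection invites a related mistake. The detergent SDS, used without heat, is highly effective against free particles, but infected cells can remain infectious, possibly because their contents shield the virus. In neither case does a dose keep its meaning between a bare preparation and a natural one.

Exercise

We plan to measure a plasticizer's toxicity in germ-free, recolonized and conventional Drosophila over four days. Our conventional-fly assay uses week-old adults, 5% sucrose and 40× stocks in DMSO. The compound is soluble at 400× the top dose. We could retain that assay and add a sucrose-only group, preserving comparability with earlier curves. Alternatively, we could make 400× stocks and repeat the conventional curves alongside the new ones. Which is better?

Solution

The first option carries an exposure across the same divide, from natural animals to ones with something removed, which tend to be more vulnerable. Germ-free flies match the cultured larvae and free particles. The drug and detergent are matched by something easy to overlook, since a 40× stock brings 2.5% DMSO with it. Harm from that would be mistaken for plasticizer toxicity that microbes normally prevent.

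The analogy supplies neither a mechanism nor a safe level. It is a particular fact about flies that 2.5% DMSO alone can kill germ-free adults while conventional adults tolerate it. The sucrose-only group could not salvage curves distorted in this way.

Choose the second option, which gives 0.25% DMSO, or 250 µL per 100 mL, and keeps comparability through the repeated conventional curves. Treat that level as provisional. Run vehicle and sucrose-only controls in every microbial condition, because recolonized flies aren't guaranteed to regain tolerance. Interpret the doses only if the two controls agree within each condition, and otherwise cut the solvent further.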